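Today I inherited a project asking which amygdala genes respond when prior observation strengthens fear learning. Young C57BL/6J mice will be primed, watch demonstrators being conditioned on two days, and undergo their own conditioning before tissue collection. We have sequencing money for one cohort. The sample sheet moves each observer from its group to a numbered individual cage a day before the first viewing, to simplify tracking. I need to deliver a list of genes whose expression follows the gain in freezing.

I should leave the observers with their familiar cagemates and track them by ear mark. The gene list depends on there being a behavioral gain to explain, and isolating C57BL/6J observers from the day before viewing can weaken their subsequent acquisition. Isolating controls too would balance the design without restoring that learning. Sequencing cannot recover it either.

I will maintain groups of about four for two to four weeks, move them together at the cage change 24 hours beforehand, and reunite them between viewings. The only solitary holding will be about 15 minutes before their five tones and five pairings. Tone-only and unpaired controls will share the same housing, priming and interval to tissue collection.

Before ordering libraries, I will calculate 100 × immobile seconds / 28 for trials 7–10 and confirm that paired observers exceed controls. Then I can model expression against condition and freezing, accounting for cage.

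Support for the housing effect is still slim. A behavioral pilot crossing housing with observation would check it and reveal any freezing ceiling.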